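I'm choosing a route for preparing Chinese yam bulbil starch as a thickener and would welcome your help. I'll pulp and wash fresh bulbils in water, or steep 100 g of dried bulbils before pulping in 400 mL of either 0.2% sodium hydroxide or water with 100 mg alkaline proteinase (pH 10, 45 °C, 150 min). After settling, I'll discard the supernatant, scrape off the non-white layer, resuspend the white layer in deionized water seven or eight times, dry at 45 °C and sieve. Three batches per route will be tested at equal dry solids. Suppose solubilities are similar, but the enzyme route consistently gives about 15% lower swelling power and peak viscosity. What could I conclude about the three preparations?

Protein left on starch granules can restrict swelling, so the first thing to weigh is whether the enzyme preparation is simply less clean. It would need to retain appreciably more protein than both other starches. The proteinase starts at only 0.1% of the bulbil mass and is soluble, so decanting and seven or eight washes will leave traces at most. Bulbil protein is removed by the same scraping and washing in every route, and proteolysis makes it easier to wash out. If anything, the water route should retain the most. Protein carryover is therefore an unlikely explanation for your 15% difference.

You can conclude that the enzyme route, as you run it, gives starch that swells less and develops less peak viscosity, while the water and alkali routes perform similarly on these measures. The two decreases fit together, because granules that take up less water occupy less of the paste and thicken it less. Similar solubilities indicate that about the same amount of material leaches out on heating, which argues against extensive starch breakdown. Testing at equal dry solids excludes moisture differences, and consistency across three batches supports a real effect of preparation. Drying the bulbils cannot by itself explain it, since the alkali route also starts from dried material.

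For the greatest peak thickening per gram, choose water extraction when you have fresh bulbils, as it is simplest and needs no reagents. For dried bulbils, use the 0.2% sodium hydroxide steep.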